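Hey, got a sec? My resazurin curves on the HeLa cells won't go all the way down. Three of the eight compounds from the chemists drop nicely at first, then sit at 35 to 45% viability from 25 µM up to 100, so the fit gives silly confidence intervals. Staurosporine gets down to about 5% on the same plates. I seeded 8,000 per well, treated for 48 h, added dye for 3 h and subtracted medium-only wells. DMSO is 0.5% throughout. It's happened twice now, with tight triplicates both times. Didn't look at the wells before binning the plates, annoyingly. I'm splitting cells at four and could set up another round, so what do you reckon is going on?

I reckon those three are cytostatic. HeLa double roughly daily, so arrested cells could easily give 35 to 45% of control at 48 hours. A solubility ceiling comes next, then dye interference. At four, I'd set up these checks:

- Seed 3,000 per well, treat for 72 hours, and read a spare plate at dosing. A plateau near that starting signal suggests arrest, while well below means killing.
- Look before adding dye. Crystals from 25 µM upwards suggest solubility, so drop those concentrations.
- Include compound plus resazurin without cells. If it reads above blank, change the medium before adding dye.

If it's still unclear, count with trypan blue. Meanwhile, refit your existing curves with the top fixed at 100 and the bottom free, reporting relative IC50 and maximum effect.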